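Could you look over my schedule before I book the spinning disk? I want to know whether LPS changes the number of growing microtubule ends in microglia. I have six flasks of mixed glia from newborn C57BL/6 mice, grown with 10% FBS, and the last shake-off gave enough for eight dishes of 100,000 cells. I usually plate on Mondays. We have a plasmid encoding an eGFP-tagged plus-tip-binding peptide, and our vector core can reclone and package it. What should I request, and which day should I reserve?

Reserve Thursday of the week you plate, and request single-stranded AAV-DJ with your reporter under CBh. This ordinary capsid gives expression in cultures like yours within two days. Allowing the customary week would only age your cells, and you are unlikely to need mRNA or a microglia-evolved capsid.

On Monday, plate on collagen IV-coated glass in DMEM, 10% FBS and 10 ng/mL CSF-1. On Tuesday, add 5 × 10^4 genomes per cell. That makes 5 × 10^9 per dish, or 2.5 µL if your titer is 2 × 10^12 per mL.

On Thursday, take five-minute movies before adding 5 µg/mL LPS, then one and four hours afterward. The signal should be modest and even, which is what tracking needs. Finish by Friday.

Not every lab has the same success, so rehearse first with doses threefold either side, count green cells, and keep the lowest dose with trackable comets. I would expect no detectable inflammatory induction from the virus, but verify Nos2, Ptgs2 and Il1b by qPCR against untreated and LPS controls.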